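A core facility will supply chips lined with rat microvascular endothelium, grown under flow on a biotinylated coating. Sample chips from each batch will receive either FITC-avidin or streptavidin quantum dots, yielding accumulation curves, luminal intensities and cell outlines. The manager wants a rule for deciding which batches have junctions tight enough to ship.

**1. Should high dot signal fail a batch?**

Not by itself. Sound monolayers of this kind read about four times higher with dots than with the smaller avidin.

**2. What can the certificate say about dots?**

It can list their apparent permeability separately. Whether they cross, stick to cells or stay inside them is unresolved.

**3. What is a workable shipping rule?**

Calculate avidin permeability as slope divided by luminal intensity, times the volume-to-wall-area ratio. Hold back batches in which avidin accumulates along cell borders faster than in sound reference chips.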